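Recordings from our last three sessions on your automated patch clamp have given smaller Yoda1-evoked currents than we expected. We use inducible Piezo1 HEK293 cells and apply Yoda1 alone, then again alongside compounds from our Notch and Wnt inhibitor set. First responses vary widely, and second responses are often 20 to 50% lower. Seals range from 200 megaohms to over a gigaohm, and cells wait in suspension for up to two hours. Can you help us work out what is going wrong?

The likeliest problem is rundown between Yoda1 applications, on top of variable cell condition. Your design cannot separate that from real inhibition, so first run Yoda1 followed by Yoda1 plus matched DMSO, interleaved with compound wells. A similar drop in both means rundown, while any extra drop may be a real compound effect.

For the small first responses, plot your existing amplitudes against waiting time and seal resistance. If they decline with time, harvest gently in batches and record within 30 to 45 minutes. Standardise induction at about 24 hours and use low-passage cells. Leak can obscure small currents, so require stable seals above 500 megaohms and series resistance below about 15 megaohms, and normalise to capacitance.

Delivery is the next suspect. Yoda1 is poorly soluble, so prepare 5 to 10 µM freshly, ideally in glass. Keep dispensing speed fixed within experiments, but try a faster setting in the pilot, because fluid shear helps open Piezo1. Include uninduced cells and 30 µM gadolinium to confirm the current's identity.

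If vehicle wells still lose more than about 20%, switch to one Yoda1 application after five minutes with compound or vehicle, and compare across more wells. Confirm hits in a calcium assay, since acute inhibition need not involve Notch or Wnt. If your set includes DAPT, check those wells against vehicle: at 10 µM it can weaken endothelial calcium responses to Yoda1, though that may not carry over to currents in HEK293 cells.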